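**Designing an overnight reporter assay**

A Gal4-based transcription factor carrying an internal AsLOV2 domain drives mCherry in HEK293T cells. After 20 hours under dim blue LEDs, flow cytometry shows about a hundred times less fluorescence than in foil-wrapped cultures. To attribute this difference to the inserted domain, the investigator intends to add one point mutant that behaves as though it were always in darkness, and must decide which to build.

Build Q513L, numbered as in full-length phototropin. This substitution disables the glutamine linking flavin changes to the Jα helix and can eliminate the overnight response. The traditional choice, C450V, blocks adduct formation yet may leave around twentyfold switching, as may the supposedly lit-locked I532E/A536E. Because findings differ among groups, verify Q513L alongside the parent under the same 20-hour exposure. Subtract the autofluorescence of untransfected cells, then divide dark by light. Accept the mutant only if the result is close to one and its fluorescence approximates the parent's dark level.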